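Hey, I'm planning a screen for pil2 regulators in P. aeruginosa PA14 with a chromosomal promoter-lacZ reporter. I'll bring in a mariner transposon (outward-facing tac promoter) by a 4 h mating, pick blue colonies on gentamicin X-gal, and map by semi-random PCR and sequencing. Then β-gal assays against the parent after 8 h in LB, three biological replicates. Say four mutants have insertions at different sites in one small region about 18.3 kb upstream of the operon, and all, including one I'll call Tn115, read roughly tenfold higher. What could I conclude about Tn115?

Your comparison assumes that Tn115 differs from the parent only by where the transposon sits, so it is worth asking what else fails to cancel. Tn115 has also been through mating and selection for blueness, which could have picked up a spontaneous mutation or reporter rearrangement. With one isolate, that would be a fair worry, and replicate cultures would simply inherit it. But four different insertion sites mean four independent events. If unrelated mutations caused the blueness, the transposons should be scattered around a 6.5 Mb genome. Having all four in one small region with similar activation makes that explanation very unlikely.

The mutants also carry gentamicin resistance and tac, and may reach a different density by 8 h. The cassette is present in all the colonies that didn't turn blue too, so merely carrying it cannot explain the result. Growth differences don't cancel perfectly on normalising to OD, but in the same LB at similar final densities they are a poor explanation for tenfold.

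What tac does locally matters for interpretation. It can overexpress a neighbouring gene, so an insertion needn't act by knocking something out. Direct readthrough over 18.3 kb is implausible as the source of such a strong signal, making a locally encoded regulator the likelier link.

You could reasonably conclude that the Tn115 insertion raises pil2 reporter expression about tenfold under these conditions and identifies a locus that influences the promoter, directly or indirectly. You wouldn't need to rebuild the mutant to believe that. You couldn't yet name the responsible gene or call it a repressor. Check orientation in your junction sequences: if all four point tac towards the same gene, overexpression of an activator is likeliest, and you can test it by expressing that gene in the parent. Mixed orientations within one gene would favour disruption, testable by deletion and complementation.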